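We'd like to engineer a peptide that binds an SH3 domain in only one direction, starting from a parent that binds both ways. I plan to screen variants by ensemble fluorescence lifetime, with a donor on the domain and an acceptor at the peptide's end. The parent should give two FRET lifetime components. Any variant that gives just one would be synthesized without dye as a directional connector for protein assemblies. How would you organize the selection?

Use lifetimes for the shortlist, then confirm each finalist without relying on fluorescence. An end label can itself disfavor an orientation. It does in Ruminococcus champanellensis dockerin R191A/L195E, where an orientation invisible to single-molecule FRET predominates in dye-free pulling, even though labeled wild type displays both. The same bias hasn't been established for your peptides, but the dockerin remedy is the sensible place to begin.

First, order each finalist with and without acceptor, along with unlabeled parent.

Second, pick one dye-independent readout. For a small SH3 complex, I'd try NMR with isotope-enriched domain. Check that it detects both directions for the parent, for example through direction-specific intermolecular NOEs.

Third, measure both versions of each finalist by that same technique, keeping the buffer and incubation time close to those for assembly. Comparing labeled peptide by lifetime against bare peptide by NMR would confuse the dye's influence with the change of instrument.

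Choose a connector whose unwanted direction is undetectable without dye under conditions that reveal it in the parent.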